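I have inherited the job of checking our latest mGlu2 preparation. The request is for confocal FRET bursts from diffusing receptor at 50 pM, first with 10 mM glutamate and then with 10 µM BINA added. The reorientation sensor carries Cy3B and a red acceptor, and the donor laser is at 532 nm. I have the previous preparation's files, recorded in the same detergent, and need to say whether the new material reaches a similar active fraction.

Is there any reason to alter the BINA dose? It will outnumber the receptor 200,000-fold, so even a faint glow would count. The known trouble arises with 488 nm excitation, where BINA raises the background and I would drop to 1 µM for an AF488 donor. My donor is Cy3B, excited at 532 nm, and 10 µM works under those conditions. I will follow the request as written.

I will take my normal protein-free blanks at the measurement power and then record both samples, keeping their solvent fractions equal. For each channel and condition, I will subtract the background rate multiplied by the burst duration from the raw counts. After that I can build the histograms and fit the resting and active populations.

The older files should go through the same burst search and fitting settings, so that the analysis itself does not create a difference between preparations. My report will give the active fractions with their uncertainties and list the modulator concentration as 10 µM.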